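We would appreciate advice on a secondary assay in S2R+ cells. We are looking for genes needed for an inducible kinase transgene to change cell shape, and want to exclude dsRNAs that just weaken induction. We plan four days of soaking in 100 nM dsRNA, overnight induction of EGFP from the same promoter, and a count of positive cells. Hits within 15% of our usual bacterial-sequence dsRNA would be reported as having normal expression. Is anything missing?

You need evidence that your usual dsRNA gives normal expression. Under conditions like yours, a non-targeting control can lower the reporter, which would centre your 15% window on the very artefacts you want excluded.

Prepare a second, unrelated dsRNA by the same protocol, choosing one without predicted 19-nucleotide matches to Drosophila transcripts. Soak cells in each at 100 nM, next to untreated and buffer-only wells on the same plate. Induce identically, collect percent positive and intensity per cell, and do three independent runs.

Go ahead unchanged if both dsRNAs are well within 15% of untreated cells. Where both show a similar loss, test lower doses while retaining a dose-matched reference, as an untreated reference would penalise genuine hits. A loss with buffer alone calls for a review of the soaking procedure.

A loss with your usual control alone singles out that reagent, leaving the mechanism open. Replacement followed by retesting is a remedy in actual use, although it lacks a side-by-side demonstration. In that case, move to the second dsRNA and reassess every retained hit for both EGFP and cell shape.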